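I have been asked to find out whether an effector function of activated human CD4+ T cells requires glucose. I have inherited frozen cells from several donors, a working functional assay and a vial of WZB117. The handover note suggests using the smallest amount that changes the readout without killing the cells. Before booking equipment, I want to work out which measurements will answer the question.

That suggestion assumes respiration carries on while glycolysis is blocked. With WZB117, I could get nearly the reverse: oxygen consumption can drop from 1 µM, while a complete glycolytic block takes something like 100 µM. By going low, I might blame glucose for a respiratory effect. I therefore need both dose responses together.

I will start the cells in glucose-free flux medium supplied with glutamine and take baseline oxygen consumption (OCR) and acidification (ECAR). Then I will inject vehicle or 1, 5, 12.5, 25, 50 and 100 µM drug into separate wells and watch for about 25 minutes. I care most about this stretch. If OCR sinks before any glucose is present, blocked import cannot be the reason.

Afterward I will bring glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L, which should reverse glycolytic acidification. Glucose lowers OCR through the Crabtree effect, so I must compare wells at matching times.

I need two numbers per dose. Glycolytic inhibition is 1 − ΔECAR(drug)/ΔECAR(vehicle), with Δ meaning the increase on adding glucose. Retained respiration is (last OCR before glucose/baseline OCR) for drug, divided by the same quantity for vehicle.

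I will accept a dose only if it blocks glycolysis strongly and leaves respiration and viability inside the vehicle range across donors. I will then retest it in my actual medium for the full exposure, since serum and glucose may change potency and long treatment may be toxic.

Most likely nothing will qualify. Then I will regard the compound as inhibiting both pathways and turn to glucose withdrawal with add-back, or galactose replacement. Another inhibitor would face the same screen. I will also match the OCR decline with a respiratory inhibitor and see whether my readout follows.

The evidence here is thin, labs do not all agree, and a direct mitochondrial target is unproven. I need to measure the drop in my own cells.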